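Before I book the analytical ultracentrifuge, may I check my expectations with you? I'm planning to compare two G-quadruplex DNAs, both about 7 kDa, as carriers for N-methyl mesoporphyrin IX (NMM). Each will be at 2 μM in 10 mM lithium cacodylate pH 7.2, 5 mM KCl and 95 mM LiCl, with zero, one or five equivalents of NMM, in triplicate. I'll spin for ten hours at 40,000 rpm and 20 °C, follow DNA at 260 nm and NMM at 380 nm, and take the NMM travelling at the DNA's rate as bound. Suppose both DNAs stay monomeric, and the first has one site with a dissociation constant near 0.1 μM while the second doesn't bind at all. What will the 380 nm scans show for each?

A wrong answer could arise if NMM formed aggregates that sedimented at the DNA's rate, since DNA-only controls would look normal. Matching a quadruplex at roughly 1.5 to 2 S would take stacks of about ten or more porphyrins. That is unlikely at 2 to 10 μM, because NMM's carboxylates repel each other and its N-methyl group buckles the ring. Such stacks would also appear with the nonbinding DNA.

The optics matter more for quantitation. Binding shifts the Soret peak from about 380 towards 400 nm, so bound NMM needs its own extinction coefficient. Also, 10 μM NMM gives roughly 1.7 absorbance units in a 12 mm cell, which favours a shorter path.

The first DNA should therefore give a 380 nm boundary moving with its 260 nm boundary. At one equivalent, about 1.6 μM NMM, or 80%, will be bound. At five equivalents, nearly 2 μM, or 20%, will be bound, with the excess trailing behind. Raw signal fractions will be somewhat lower because of the spectral shift. The second DNA should give no comigrating boundary, only free NMM forming a shallow gradient. Without NMM, both will be essentially blank at 380 nm.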